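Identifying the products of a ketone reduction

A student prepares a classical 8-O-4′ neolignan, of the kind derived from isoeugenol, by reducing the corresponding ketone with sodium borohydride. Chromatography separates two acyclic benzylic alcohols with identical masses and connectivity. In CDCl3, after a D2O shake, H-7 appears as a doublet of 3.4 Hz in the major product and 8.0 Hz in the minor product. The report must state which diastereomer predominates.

A vicinal coupling reflects the dihedral angle between two protons, averaged over the conformers present. It distinguishes flexible diastereomers when they favour different conformations, so begin by noting the compound class and the solvent.

Acyclic 8-O-4′ stilbene dimers in DMSO-d6 are a case where the distinction disappears. Both isomers show couplings near 6 Hz, probably through rotational averaging, and their assignment depends on comparing carbon shifts. The student, however, has classical neolignans dissolved in chloroform. The established ranges apply directly to these samples, and the widely separated couplings show that the distinction has survived.

Read each H-7 splitting as J(7,8), since exchange with D2O has removed any splitting by the hydroxyl proton. Assign a value of 3–4 Hz to erythro and a value of 7–9 Hz to threo. The major alcohol is therefore erythro, and the minor alcohol is threo. No second solvent or carbon comparison is needed. The report should give both couplings with the solvent and conclude that the reduction favours the erythro diastereomer.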